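Dear student,

A pharmacologist would naturally assume that soaking a rat's eye in formalin washes out the drug to be measured. Yet brief fixation, which makes the layers easier to separate, can lose surprisingly little from pigmented eyes. The reason isn't established, and albino eyes lose more.

A microbiologist might likewise fear that formalin will spoil antibody binding to a bacterium's loose sugar capsule. In fact polyclonal antibodies can stain fixed cells better than live ones, probably because the capsule is held in place. Both people would underestimate how much detectable material comes through a treatment.

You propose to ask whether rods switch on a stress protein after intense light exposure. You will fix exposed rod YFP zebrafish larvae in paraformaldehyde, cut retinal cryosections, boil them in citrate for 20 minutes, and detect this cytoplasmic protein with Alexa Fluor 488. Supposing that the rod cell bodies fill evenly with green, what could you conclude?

Calling that a stress response assumes that processing has removed an earlier signal, and such signals are often tougher than the specimen. Your boil stands where their formalin does, and your YFP where their drug and capsule do. I claim no common mechanism, and while they can exploit what survives, you must steer around it. Cytosolic YFP would fill rods just as your target should, suggesting stress where there may be none.

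You would have to call expression in rods undetermined. Rod YFP, like DsRed, can endure both borohydride bleaching and a boil that abolishes GFP, so the green might be reporter alone. We don't know why, and reports conflict, so please test your line. Image unstained sections before and after retrieval at your staining exposure, against a treated non-transgenic sibling. Until they match that background, detect the stress protein in far-red, comparing exposed with unexposed larvae and including a no-primary slide from the YFP line.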